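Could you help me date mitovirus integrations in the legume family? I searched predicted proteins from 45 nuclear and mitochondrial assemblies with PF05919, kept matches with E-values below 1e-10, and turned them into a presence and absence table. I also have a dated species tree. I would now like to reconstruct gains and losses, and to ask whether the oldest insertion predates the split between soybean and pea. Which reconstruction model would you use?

Rebuild the table from hits that prefer an RNA-dependent RNA polymerase (RdRp) profile to a reverse transcriptase (RT) profile before fitting any model. PF05919's source alignment has included RT relatives, so inherited plant maturases can match strongly and mimic an ancient integration.

Make a tree of that alignment, identify its RdRp and RT groups from characterized members, and build a profile from each. Keep proteins whose RdRp bit score exceeds their RT bit score, coding near ties as unknown. Reconstruct gains and losses once the survivors are validated and their host flanks confirmed.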